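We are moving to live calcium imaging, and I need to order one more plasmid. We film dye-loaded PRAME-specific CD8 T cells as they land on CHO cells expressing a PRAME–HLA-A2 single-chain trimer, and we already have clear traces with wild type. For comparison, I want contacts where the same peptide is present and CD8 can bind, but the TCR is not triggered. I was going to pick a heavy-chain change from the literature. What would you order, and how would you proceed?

A quick comparison could mislabel residual TCR signals as calcium flux caused by CD8 or contact alone. The usual literature choice, K66A, may leave enough recognition to trigger your cells. It can also lower trimer expression despite the tether, giving you mismatched surfaces.

Order V152E in the PRAME trimer, numbered from the mature heavy chain. It can eliminate responses that other helix changes spare, although it is supported for only two specificities.

First, express it transiently and coculture for three hours. Proceed only if CD107a, IFN-γ and TNF all match untransfected background. Next, repeat that test with bright stable clones matched to wild type for HLA-A2. Then check CD8 function by confirming that a nonstimulatory V152E trimer boosts responses to a little coexpressed agonist.

Finally, image mutant, wild-type, irrelevant-peptide and untransfected monolayers separately. Flux above the irrelevant-peptide level suggests remaining recognition, since absent cytokines do not prove absent binding. Keep wild-type agonist off your control cells, because V152E complexes can amplify its effect.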